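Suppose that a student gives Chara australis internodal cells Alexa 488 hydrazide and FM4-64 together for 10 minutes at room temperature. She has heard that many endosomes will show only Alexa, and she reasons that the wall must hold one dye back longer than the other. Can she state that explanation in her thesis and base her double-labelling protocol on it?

She can offer it only as a possibility. The effect itself is real, with over two fifths of Alexa-positive endosomes lacking detectable FM4-64 after this pulse. However, a delay in the wall is unproven, and sorting is neither demonstrated nor excluded.

The remedy does not depend on settling the cause. More than nine tenths of Alexa-positive endosomes carry both dyes after a long, cold load and a warm chase. She should therefore apply 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for 45 minutes on ice, then chase for about 40 minutes at room temperature.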